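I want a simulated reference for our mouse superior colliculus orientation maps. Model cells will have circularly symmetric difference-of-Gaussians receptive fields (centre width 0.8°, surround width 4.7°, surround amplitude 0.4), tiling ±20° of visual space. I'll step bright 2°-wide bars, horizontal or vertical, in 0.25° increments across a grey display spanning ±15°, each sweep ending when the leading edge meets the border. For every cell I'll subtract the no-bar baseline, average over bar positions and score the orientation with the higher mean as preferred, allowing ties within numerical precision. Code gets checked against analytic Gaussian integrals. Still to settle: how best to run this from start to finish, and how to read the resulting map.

Bar mapping was developed for receptive fields lying well inside a screen, where both orientations cover the whole field equally. My cells reach and cross the border, so I need to check that assumption.

For a linear cell, the mean response equals the response to the averaged stimulus. Assuming bars start fully on screen, coverage is uniform along their length but falls to zero over the outermost 2° of the sweep. Vertical bars therefore undersample the side strips, and horizontal bars the top and bottom. Baseline subtraction cannot remove this.

Could it be negligible? Near the border, a strip covers much of a receptive field centre. Even the middle of the display is under three surround widths from the strips, taking widths as standard deviations. The differences there are tiny but exceed numerical precision, and my scoring turns them into preferences. Analytic integrals will reproduce them faithfully.

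The sign depends on normalisation. If 0.4 scales unit-area Gaussians, cells roughly 12–16° out lose excitation and prefer bars perpendicular to the nearest edge, while cells on either side lose inhibition and prefer parallel bars. If 0.4 is relative peak height, the surround dominates and parallel preference prevails.

So I expect an organised, largely concentric map from untuned cells, with ties along the diagonals. I'd fix the normalisation, run this version as the artefact reference, and plot signed response differences. Then I'd rerun with bars entering and leaving the display completely, which should give ties everywhere. Mouse maps resembling the first run need retesting with full sweeps and a shifted screen, since intrinsic preferences should not follow the border.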